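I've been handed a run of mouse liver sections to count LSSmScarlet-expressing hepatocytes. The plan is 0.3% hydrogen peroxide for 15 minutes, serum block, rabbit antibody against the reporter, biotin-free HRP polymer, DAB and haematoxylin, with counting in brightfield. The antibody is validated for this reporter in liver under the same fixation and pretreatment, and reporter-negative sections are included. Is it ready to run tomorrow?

Liver makes everyone think of endogenous biotin, but the polymer system doesn't use biotin. I stop a little longer over the reporter passing through a reactive bath intended for tissue enzymes. A treatment like that spoils a measurement when it destroys the property being measured. With LSSmScarlet, even this weak block can eliminate fluorescence, so a count of glowing cells could fall to nothing.

Which property am I measuring, then? It is antibody binding, turned into a brown deposit. The protein needn't emit any light, provided that its epitope survives, and the validation with this same pretreatment establishes that it does.

The plan is ready. I'll keep the 15-minute block, which liver needs for a clean DAB stain, run the negative sections alongside as written, and count brown hepatocytes in the usual way.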